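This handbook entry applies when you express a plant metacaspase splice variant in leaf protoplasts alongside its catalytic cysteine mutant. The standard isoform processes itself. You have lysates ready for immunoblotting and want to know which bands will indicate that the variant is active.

1. Remove only self-cleavage from your mutant prediction, because protoplast proteases may still cut it.
2. Allow for either an intact mutant or matching lanes, because splicing and cell type can change processing. Human calpain-3 variant hMp84 looks much like its mutant on melanoma blots, although essentially only the wild type is harmful.
3. Compare fragment / (fragment + full-length) signal between lanes. Equal values point to other proteases, while a drop indicates cutting that depends on the construct.
4. Assay substrate cleavage, because fragments alone cannot establish activity.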